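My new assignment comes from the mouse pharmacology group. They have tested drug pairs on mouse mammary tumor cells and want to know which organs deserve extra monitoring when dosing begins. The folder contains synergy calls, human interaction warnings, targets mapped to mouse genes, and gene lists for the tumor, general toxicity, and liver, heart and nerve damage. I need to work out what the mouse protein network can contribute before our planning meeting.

It would be easy to assign each pair the organ whose genes lie nearest. I should resist that. Synergistic pairs lacking warnings tend to show lower raw shortest-path separation than antagonistic, flagged pairs from tumor and toxicity genes alike. A short path to liver genes is thus poor grounds for predicting liver damage.

Could abundant or well-connected targets be responsible? That is only a hypothesis. I can probe it with tumor genes, irrelevant gene sets and random targets of matching number and degree, without counting on adjustment to rescue the distances.

What I really need is a measure of preferential reach. I will filter mouse STRING to scores above 400 and seed a restarting walk with both drugs' targets. With p₀ uniform over those seeds and W the normalized adjacency matrix, I will run p ← 0.5Wp + 0.5p₀ to a steady state. Next I will plot non-seed probabilities in descending order and keep everything before the point farthest from the endpoint chord. Positive-tailed preranked enrichment will give me a normalized score for each separate tumor or toxicity set of 5–500 genes.

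Then I will compare the two groups using two-sided rank-sum tests. I anticipate stronger tumor enrichment among synergistic pairs and stronger general and hepatic toxicity enrichment among adverse pairs. Heart and nerve scores may remain inverted. I will check their overlap with tumor genes, and I will not use them to decide monitoring.

If the group wants an overall verdict, I will pick sets with the expected direction and optimize cutoffs for balanced accuracy inside training folds. Tumor sets contribute +1 above threshold and −1 below, and toxicity sets contribute the opposite. I will average within categories, then between them, call positive values effective, and check held-out specificity.

Transfer to mice is uncertain, synergy and safety are entangled, and generic warnings say little about particular organs. Routine monitoring has to stay.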